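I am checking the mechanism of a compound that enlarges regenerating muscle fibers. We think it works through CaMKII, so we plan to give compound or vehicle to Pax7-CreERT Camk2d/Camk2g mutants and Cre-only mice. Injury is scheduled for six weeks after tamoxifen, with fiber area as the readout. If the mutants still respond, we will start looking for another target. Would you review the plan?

You could abandon the correct target, because responding mutants might still contain CaMKII. Early evidence suggests that quiescent satellite cells keep it for three months or more, which you can test by blotting freshly sorted cells.

Put all four groups through an injury without compound first, so that cell division can deplete the kinase. Give them eight weeks to regenerate fully, and use extra animals to compare myoblast CaMKII between genotypes by western blot. When loss is confirmed, reinjure the same site, begin compound or vehicle, and assess fiber area after 14 days.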